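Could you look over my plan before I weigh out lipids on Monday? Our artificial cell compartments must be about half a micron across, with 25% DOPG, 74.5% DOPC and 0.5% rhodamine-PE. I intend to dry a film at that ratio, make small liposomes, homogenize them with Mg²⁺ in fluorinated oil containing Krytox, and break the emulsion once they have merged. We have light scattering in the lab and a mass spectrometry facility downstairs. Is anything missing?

Start nearer 10% DOPG. Your other two lipids carry through this process roughly one third as efficiently, so a 25% film could become 50% vesicles. That factor rests on one formulation, so run a pilot and send input and output downstairs for LC-MS with internal standards. For each lipid, calculate r as output signal over input signal, relative to the same ratio for DOPG. With target fractions t, weigh out xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Because retention may vary with composition, also prepare mixes on either side, and keep whichever product measures closest to 25%.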